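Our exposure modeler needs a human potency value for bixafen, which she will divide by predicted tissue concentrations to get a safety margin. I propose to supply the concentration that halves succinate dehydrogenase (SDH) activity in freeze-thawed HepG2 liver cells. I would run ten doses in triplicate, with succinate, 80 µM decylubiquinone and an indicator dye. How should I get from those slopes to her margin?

Most people would fit the half-inhibitory concentration (IC50) and send it along. But in freeze-thawed HEK293 cells and honeybee mitochondria, bixafen's apparent strength changes when decylubiquinone is added. Should HepG2 behave likewise, her margin would inherit your choice of reagent.

Test this with succinate:cytochrome c reductase, which runs on the membranes' own quinone. Supply succinate and oxidized cytochrome c, with cyanide and rotenone present, and read at 550 nm. Run replicates of solvent alone and bixafen near its IC50, each with and without 80 µM decylubiquinone. Subtract blanks containing the SDH blocker malonate, then calculate percent inhibition against the matching solvent rate.

If the percentages agree, added quinone is acceptable in that assay. Otherwise, titrate without it or attach the quinone concentration to each IC50.

This pathway includes respiratory complex III, so repeat with glycerol-3-phosphate replacing succinate, using antimycin blanks. If that bypass slows too, assay complex III directly before crediting SDH.

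Which value better represents living cells is unsettled. Wherever they differ, have her calculate a margin for each stated condition.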